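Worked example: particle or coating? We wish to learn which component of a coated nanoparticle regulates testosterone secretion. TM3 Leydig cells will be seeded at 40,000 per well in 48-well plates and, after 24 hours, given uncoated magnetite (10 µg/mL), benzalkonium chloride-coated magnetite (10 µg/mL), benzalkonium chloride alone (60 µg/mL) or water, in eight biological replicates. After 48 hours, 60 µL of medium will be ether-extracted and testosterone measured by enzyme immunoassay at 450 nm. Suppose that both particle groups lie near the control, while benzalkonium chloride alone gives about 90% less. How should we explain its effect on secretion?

Before I attribute this to hormone regulation, I need to ask whether the cells would survive. Benzalkonium chloride is a cationic detergent that disrupts membranes. With a molecular weight of roughly 350, 60 µg/mL is about 170 µM, while cultured mammalian cells commonly die at a few to roughly ten µg/mL over prolonged exposure. Any serum will bind some of it, but I doubt that this could protect TM3 cells from such an excess for 48 hours. Testosterone in the medium depends on how many living cells made it, so early killing could easily explain the whole 90% fall. The remainder could be hormone made before death, serum testosterone or assay background.

I also notice that the doses are unmatched. The coated particles supply only 10 µg/mL of total material, so the free compound is given at more than six times the possible coating dose. If the coating is roughly a tenth of the mass, the gap is sixtyfold, and bound detergent is probably less available still. The lack of a particle effect therefore cannot show that attachment to magnetite neutralizes the coating.

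Could the detergent instead disturb the immunoassay? Ether extraction should leave much of this salt behind, and impaired antibody binding in a competitive assay would usually read as more testosterone. I consider that an unlikely explanation for the fall.

I would explain the result as most likely cell death, with no evidence of specific regulation of secretion. The particles simply show no detectable effect at 10 µg/mL. To compare components, I would measure the coating load, test free benzalkonium chloride at that equivalent dose within a series of roughly 0.1–5 µg/mL, and measure viable cell number in the same wells. Only reduced testosterone per living cell at a nonlethal dose would support an effect on steroid production or release.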